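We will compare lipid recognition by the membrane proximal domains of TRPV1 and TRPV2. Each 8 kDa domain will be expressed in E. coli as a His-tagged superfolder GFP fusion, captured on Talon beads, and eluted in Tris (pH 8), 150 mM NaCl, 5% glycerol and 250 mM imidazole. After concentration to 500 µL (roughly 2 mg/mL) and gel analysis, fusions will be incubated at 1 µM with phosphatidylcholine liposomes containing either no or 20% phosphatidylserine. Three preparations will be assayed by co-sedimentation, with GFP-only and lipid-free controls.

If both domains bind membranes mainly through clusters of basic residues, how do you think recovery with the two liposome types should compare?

Co-sedimentation measures how much protein follows liposomes into the pellet. Phosphatidylcholine is zwitterionic and gives an essentially neutral surface, while phosphatidylserine carries one net negative charge. At 20%, it creates a surface potential that attracts clusters of lysine and arginine, and this attraction remains useful at around 150 mM salt. A domain that binds mainly through such clusters has little to hold it on phosphatidylcholine alone.

One possible concern is that concentrating the fusions could create oligomers or aggregates that pellet by themselves or bind unusually tightly. Each fusion is roughly 36 kDa, however, so 2 mg/mL is only about 55 µM, a modest concentration for a protein carried by highly soluble superfolder GFP in salt and glycerol. The assay then dilutes it about 55-fold, which favours dissociation of weak oligomers. Any sedimentable aggregate would appear in the lipid-free control, and both liposome types receive the same protein stock, so it would add a common background without creating a preference for phosphatidylserine. The concentration step is therefore no reason to change the design. The same dilution brings imidazole down to roughly 5 mM, and the GFP-only control accounts for any contribution from the tag.

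Both fusions should be recovered in clearly greater amounts with the 20% phosphatidylserine liposomes, with a matching loss from the supernatant. Recovery with pure phosphatidylcholine should be close to the lipid-free background, and GFP alone should stay largely in the supernatant with either type. The absolute fraction bound will depend on lipid concentration and each domain's charge, so the premise does not tell us whether TRPV1 or TRPV2 will bind more strongly.

Keep total lipid equal, express the pellet as a fraction of pellet plus supernatant, and subtract the lipid-free value for each preparation. A consistent increase with phosphatidylserine across all three would be the expected result for electrostatic recognition of anionic membranes.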